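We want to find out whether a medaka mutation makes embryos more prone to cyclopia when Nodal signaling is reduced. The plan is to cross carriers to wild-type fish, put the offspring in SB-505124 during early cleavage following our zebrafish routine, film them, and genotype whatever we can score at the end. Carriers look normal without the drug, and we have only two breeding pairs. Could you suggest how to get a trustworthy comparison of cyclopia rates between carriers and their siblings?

Move the treatment to the blastula stage before you worry about statistics. Earlier exposure to a Nodal inhibitor can cause medaka embryos to disintegrate. This is known only from meager evidence in Cab fish and has no established explanation, so your line might tolerate it. If it doesn't, you could lose whole clutches, or end up calculating rates from a few unrepresentative survivors.

First, part the eggs with forceps and give each its own well in a 24-well plate. Rear them at 28 °C in medium containing 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4.

Second, confirm stage 11 by eye and assign embryos at random to 7.5 µM SB-505124 or matched solvent. That dose is a workable starting point. It often causes cyclopia in wild-type embryos, so add lower doses if it leaves no room to detect an increase.

Third, film from hour 8 to hour 45 after fertilization, at one frame every 5 minutes. Score the eyes at late segmentation, before you know the genotypes, and check for the somite loss and severe central nervous system defects that go with Nodal loss.

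Fourth, genotype every embryo you can, including casualties. For each genotype and treatment, divide the number with cyclopia by the number scorable, and report deaths separately. Compare carriers with noncarriers within each clutch, and repeat across clutches. Your conclusion will apply to inhibition from blastula onward, which may be partial.

If you have reason to think that the gene acts on earlier signaling, run a pilot on spare siblings, with drug and solvent each begun at four cells and at stage 11. Dead controls point to solvent or handling. Losses only with early drug mean trying lower doses or keeping the later start. Survival with typical defects in both drug groups permits either timing. Without such a reason, treat all the offspring of your two pairs at stage 11.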